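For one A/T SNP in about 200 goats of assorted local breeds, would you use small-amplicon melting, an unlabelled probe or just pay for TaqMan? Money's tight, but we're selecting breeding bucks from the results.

I would use the unlabelled probe. A/T homozygotes often melt almost identically as small amplicons, whereas a probe usually separates the alleles by several degrees for the price of one blocked oligo.

Design a 100 to 150 bp product and a 20 to 30 base probe, with the SNP central and the 3' end blocked. Start with 50 nM limiting primer, 250 to 500 nM of the primer making the probe's target strand, 400 nM probe and about 50 cycles in a hot-start mix with saturating dye. Include water and sequenced controls of all three genotypes on each plate.

- TaqMan is better if you are short of time or a validated assay exists. Get a quote, because two weeks of troubleshooting could erase your savings.
- Small-amplicon melting is worthwhile if you only need to spot heterozygotes. Separating the homozygotes generally means a second run spiked with known homozygous DNA.

Before ordering, sequence the region in a couple of animals per breed, since unrecorded neighbouring variants can mislead any of these methods, and you may find your controls that way. Keep both primers clear of variants, as even a 5' mismatch may under-amplify one allele. Finally, confirm each shortlisted buck by sequencing a fresh sample with outer primers. That catches both allele dropout and sample swaps for much less than the cost of using the wrong sire.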